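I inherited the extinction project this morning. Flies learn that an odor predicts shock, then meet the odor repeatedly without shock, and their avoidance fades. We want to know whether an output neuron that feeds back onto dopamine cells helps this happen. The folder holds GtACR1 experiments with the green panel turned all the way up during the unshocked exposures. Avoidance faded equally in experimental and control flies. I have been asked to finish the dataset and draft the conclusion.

The routine move would be to add replicates at full power and call the neuron unnecessary, but that assumes the brightest light gives the biggest behavioral effect. It may not. A phenotype can show up under weak illumination and disappear under strong illumination, and no amount of precision at the top of the dial tells me about the bottom.

So my flies are best spent on dimmer conditions. I will use 1, 5, 20 and 100 percent, and go lower still if only the dimmest does anything. Driver-only and opsin-only controls must accompany all four levels, since their behavior may also shift with brightness. I cannot reuse the old controls.

First I need a power meter reading where the flies stand, because another rig's percentages mean little behind our diffuser. I will write down frequency, duty cycle and exposure time and hold them constant while intensity varies. Multiplying peak irradiance by duty cycle will give me the mean. The light stays restricted to the unshocked exposures.

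For each level, I will take experimental minus control mean avoidance, attach a confidence interval, and adjust for the multiple comparisons. To claim that the effect depends on dose, I need the genotype-by-dose interaction, as a lone significant level will not establish that. I will also track walking speed, in case sluggish flies distort the scores.

Any promising level gets repeated with a fresh cross, ideally with recordings from the neuron there and at a level that failed. A second driver or opsin would need its own series.

I may find nothing. Full power works well in some cells, and the evidence for disappearing effects is too slim to give me odds or a mechanism. Every level goes in the figure regardless. I will write "not required" only if all the effects are negligible and we confirm inhibition. Today's draft can say only that we detected no effect at full power and that a contribution remains possible.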